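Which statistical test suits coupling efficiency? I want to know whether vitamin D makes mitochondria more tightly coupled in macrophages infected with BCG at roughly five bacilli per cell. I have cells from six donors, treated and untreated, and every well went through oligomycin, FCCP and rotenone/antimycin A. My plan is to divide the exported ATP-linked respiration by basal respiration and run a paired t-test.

Pairing is fine, but secure your denominator first. In heavily infected macrophages, FCCP can inflate the subsequent rotenone/antimycin A reading, even above baseline. Exported basal respiration then shrinks, so efficiency looks too high or turns negative.

Rerun each donor and treatment with additional wells given vehicle in place of FCCP, and call their mean post-inhibitor minimum B. Calculate efficiency as (last baseline − oligomycin minimum) / (last baseline − B), then test that. The effect rests on limited evidence, so compare endpoints. If they match with and without FCCP, your original ratios stand.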